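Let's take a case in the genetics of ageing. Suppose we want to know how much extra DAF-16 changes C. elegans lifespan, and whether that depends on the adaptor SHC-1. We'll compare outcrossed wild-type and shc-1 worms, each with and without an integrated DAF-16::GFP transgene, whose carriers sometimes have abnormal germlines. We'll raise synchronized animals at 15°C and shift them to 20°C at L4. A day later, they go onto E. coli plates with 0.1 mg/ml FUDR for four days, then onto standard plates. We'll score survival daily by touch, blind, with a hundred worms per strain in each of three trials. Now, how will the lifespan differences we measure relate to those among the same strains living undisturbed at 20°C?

A touch test tells me that a worm has died, but not whether ageing killed it. The abnormal germlines therefore catch my attention. If germ cells overproliferate or escape a damaged gonad, carriers could die young, and losing SHC-1 could change how often that happens.

FUDR inhibits thymidylate synthase and stops DNA replication. In an adult worm, the dividing cells are germ cells and embryos, so the drug acts on the very tissue that differs among these strains. Starting a day after L4 leaves developmental defects in place, but it blocks their proliferative growth through the main reproductive period, and moving to standard plates won't recreate those days. It also prevents internal hatching, another death that may differ by strain.

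Would that be large enough to matter? Wild-type lifespan at 20°C usually changes little with FUDR. But as a rough illustration, sparing a third of one strain from death on day five, so that they reach day seventeen, adds four days to its mean. That rivals the effect I am looking for. Even if extra DAF-16 gave no net benefit to untreated worms, I could see one after removing its germline cost.

So I expect these differences not to carry over to undisturbed worms. FUDR will probably flatter the transgene carriers, and could hide or reverse a harmful interaction with shc-1. I would run all four strains without FUDR alongside, raised at 20°C if that is the intended reference, transferring them daily while they lay and recording gonad defects and early deaths instead of censoring them.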